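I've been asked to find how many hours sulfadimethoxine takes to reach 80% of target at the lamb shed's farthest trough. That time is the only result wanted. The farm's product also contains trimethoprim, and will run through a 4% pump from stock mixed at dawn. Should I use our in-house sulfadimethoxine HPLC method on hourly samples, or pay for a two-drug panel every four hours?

Following just one ingredient of a pumped mixture gives me pause. Components can separate between concentrate and outlet, so one says little about another. Trimethoprim can turn up at a mere twentieth of target, probably having precipitated, while sulfadimethoxine comes through well. That may easily happen in this shed.

To mislead me, though, it would have to enter my answer through an inferred trimethoprim dose or a claim about the combination. I'm making neither. The question concerns sulfadimethoxine, which I'll measure directly at the trough in question, and no trimethoprim result could change when it crosses the threshold.

The in-house method wins on time resolution. I'll sample hourly from pump start, allow for twelve hours or more, and report when sulfadimethoxine reaches 80%.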